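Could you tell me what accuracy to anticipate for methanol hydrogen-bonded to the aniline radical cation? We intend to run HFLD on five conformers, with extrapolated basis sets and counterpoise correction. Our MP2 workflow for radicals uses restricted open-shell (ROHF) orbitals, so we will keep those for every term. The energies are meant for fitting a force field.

You are borrowing a setting from a different method. How well a starting point performs depends on what is added to it afterwards, so its ranking can change when the method does.

With water as the partner of an aromatic radical cation, the ranking actually reverses. ROHF is far better than unrestricted Hartree–Fock (UHF) in MP2, yet in HFLD it gives errors of about half a kcal/mol, roughly double those of UHF. Spin polarization is a possible explanation. I suspect a similar penalty with methanol, which your force field would inherit, but neither its size nor its sign is known.

Only HFLD's dispersion step requires a restricted determinant, so make UHF your default for the rest. Calculate the counterpoise-corrected UHF interaction energy, then add dispersion from quasi-restricted orbitals (QROs). Read ⟨S²⟩ for the cation and each complex, and bring in ROHF and QRO totals if it strays far from 0.75, taking 0.2 as a rough warning. Before fitting, run one conformer with DLPNO-CCSD(T), which should show whether the UHF-based total is accurate enough with methanol.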